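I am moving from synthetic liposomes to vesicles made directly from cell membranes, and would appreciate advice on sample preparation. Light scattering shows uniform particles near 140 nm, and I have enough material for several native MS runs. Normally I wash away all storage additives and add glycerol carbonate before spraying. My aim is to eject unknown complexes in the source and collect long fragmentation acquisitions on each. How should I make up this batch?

Make it up at about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) ordinary glycerol, and skip the glycerol carbonate. That strong supercharger suits liposomes holding up to 1,000 lipids per protein. Cell membranes typically hold 30–50, so gentler charging should release your complexes, but their packed proteins promote aggregation that can stop the spray. Glycerol provides that gentle charging and helps keep vesicles stable through long acquisitions. Support for 5% is still narrow, so check it against a matched sample without glycerol, looking for longer-lived signal and more complexes at minimal collision energy.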